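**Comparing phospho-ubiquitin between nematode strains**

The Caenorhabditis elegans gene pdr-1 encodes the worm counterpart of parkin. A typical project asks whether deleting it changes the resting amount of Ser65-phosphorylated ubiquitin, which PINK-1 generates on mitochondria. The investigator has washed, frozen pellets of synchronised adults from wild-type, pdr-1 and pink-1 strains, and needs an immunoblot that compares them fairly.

The most consequential decision is whether detergent reaches the sample before any material is thrown away. Preparing mitochondria first seems efficient, yet it selects for particles that sediment normally. In Drosophila without parkin, the modification resides on distended, ruptured mitochondria, and crude enrichment can conceal most of the accumulation. Such organelles may settle with debris or shatter into slowly pelleting pieces. Neither route is proven, and the same loss should be tested for in worms rather than assumed.

Begin with a whole-animal extract, adapting the fly procedure as follows.

1. Make RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS), supplement it with protease and phosphatase inhibitors, and keep it cold.
2. Add 180 µL and 1.4 mm ceramic beads directly to a small worm pellet.
3. Beat three times for 10 seconds, chilling between rounds. Inspect a drop, and repeat if the cuticles remain intact.
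4. Extract on ice for 10 minutes.
5. Clarify for 5 minutes at 21,000 × g. Withdraw 90 µL, clarify again for 10 minutes and save 50 µL.
6. Separate 30 µg of protein in LDS sample buffer, immunoblot, and normalise each lane to a total-protein stain.
7. Treat bands that persist in a pink-1 null as nonspecific. Removal by the deubiquitinase USP2 offers another test of identity.

An empty lane sets a detection limit and does not establish absence.

Where later work demands fractions, account for the signal in every strain by blotting each pellet and supernatant, including the debris, next to the whole extract. Enrichment is acceptable only when the contrast between strains is preserved. Recovery of a marker such as ATP5A is no substitute for this accounting, because the affected mitochondria in flies are poor in that protein. Immunostaining muscle supplies evidence that does not depend on extraction.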